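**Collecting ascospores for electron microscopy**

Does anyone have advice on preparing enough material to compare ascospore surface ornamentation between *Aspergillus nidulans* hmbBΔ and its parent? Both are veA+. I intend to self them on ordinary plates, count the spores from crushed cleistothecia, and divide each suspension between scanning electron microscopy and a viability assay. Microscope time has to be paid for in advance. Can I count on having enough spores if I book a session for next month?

**Best answer:** Your supply depends mostly on how you pour and close the plates. With an ordinary fill, taped or unsealed, hmbBΔ produces only empty or miniature cleistothecia with few spores. On deep agar without a seal, a few reach normal size, and the gain in spores per cleistothecium can be tenfold or more. The parent fruits either way, so practising on it would give you false confidence.

1. Put 40–45 mL of complete medium in each 9 cm dish for both strains, and pour spares for the mutant.
2. Space the inocula so that each colony retains a free margin.
3. Keep the dishes dark at 37 °C, covered but never sealed.
4. Search the margins for full-sized cleistothecia, and collect them separately from the miniatures.
5. Try harvesting between weeks two and four, although the ideal age has not been pinned down. Waiting gives more spores but fewer live ones, and you should expect no survivors by week six.
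6. Pool cleistothecia as needed, count the suspension and spread thousands of spores for the viability assay before fixing the rest.
7. Note the agar volume, closure, age and picking position for your figure legends.

Is this sure to work? It does produce some normal-sized cleistothecia in selfed hmbBΔ strains on this medium in these dishes. That holds whether the benefit comes from oxygen restriction or from extra water and nutrients, which is unresolved. It does not guarantee enough material for your preparation, and it does not restore fertility. Expect around ten live spores per cleistothecium at most, which means that most of the spores you photograph will be unable to form colonies.

Pour the deep plates now, and pay for the session once a spore count shows that you have enough.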